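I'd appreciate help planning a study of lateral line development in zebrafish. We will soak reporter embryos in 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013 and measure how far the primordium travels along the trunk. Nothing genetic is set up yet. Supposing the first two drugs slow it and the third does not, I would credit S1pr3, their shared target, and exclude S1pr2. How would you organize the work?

A shortened migration reflects everything a drug does at the concentration reaching the tissue, whereas its label summarizes mammalian assays. In bathed zebrafish embryos, the two can disagree, for reasons still unknown.

At your doses, TY52156 rescues only S1pr1 overexpression out of S1pr1, S1pr2, S1pr3a and S1pr5a, while VPC23019 seems to rescue all four. There is also weaker evidence that JTE013 can fail against S1pr2. Your pattern could therefore arise without any role for S1pr3, and it would not exclude S1pr2. Those profiles may not hold for migration, so build the project around genetics.

First, set aside days to weeks to generate and verify knockouts. Begin with s1pr1 and s1pr2, and cover both s1pr3a and s1pr3b for your original hypothesis. Whether TY52156 affects S1pr3b is unsettled.

Next, measure migration in knockouts and controls with vehicle and 1, 15, 50 and 100 µM of each drug. A drug that matches a knockout and slows it no further supports that receptor, and you should use its lowest effective dose. If the knockout slows migration but the drug is inert, try a new stock or injection before replacing the compound. If the drug does more than the knockout, consider incomplete editing or other targets.

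Reserve receptor profiling for those extra effects, or for the case where neither drug nor knockout changes anything. It requires cloning each receptor and cannot demonstrate binding. Inject one-cell embryos with 2 nL of one receptor mRNA: s1pr1 at 75 or 150 ng/µL, s1pr2 at 10 ng/µL, or s1pr3a or s1pr5a at 150 ng/µL. Dechorionate them, incubate in E3 with drug or vehicle from 5.5 to 24 hours post fertilization, and score rescue, including for supposedly spared receptors.

If a mutant establishes the receptor first, skip that panel and base the paper's claim on the mutant.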